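This method is for testing whether a regulator oscillates with myosin pulses in live movies, and with what delay. Averaging over the whole cell can make an oscillating regulator look constant. At the basal surface of Drosophila follicle cells, the whole-cell mean of myosin phosphatase stays nearly flat. Yet where myosin accumulates, both the catalytic and regulatory subunits oscillate with myosin's period and trail it by about one minute.

The mean probably stays flat because gains at the patch are offset by losses elsewhere on the basal surface. Alternatively, the patch may draw an amount from the cytoplasm that is too small to register across the cell. Local measurement works in either case.

Measure the phosphatase and myosin in a small medial region where myosin accumulates, and compare those traces with their means over the whole basal outline. As a starting point for placement, register each cell on its centroid, average the myosin channel over time, and fit a square inside the half-maximum contour of the brightest medial patch. Keep the square fixed relative to the cell, and vary its size to see whether the result depends on it.

One way to get the timing is to correct bleaching, normalize each trace to its mean, and take the period from the first autocorrelation peak at nonzero lag. The delay is the τ that maximizes corr[myosin(t), regulator(t + τ)], with positive values meaning that the regulator trails.

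Image an inert fluorophore to check for contraction and focus artifacts, and compare the tagged protein's distribution with antibody staining at different pulse stages. Also measure the basal surface outside the patch. Report redistribution if it loses about as much integrated signal as the patch gains, and otherwise report only local enrichment.

Local oscillation with a flat total holds for the phosphatase during basal pulses in cultured, slightly compressed egg chambers. Apical pulses, traveling pulses and other tissues could behave differently, but a local trace costs little, so extract one there too, following the patch if it moves.

The whole-cell basal mean does reveal the pulses of myosin and Rho kinase in follicle cells, and it is adequate wherever it shows the same pulses as the local trace. Exchange with the cytoplasm does not guarantee this, since the phosphatase's catalytic subunit also exchanges with that pool. By default, measure at both scales before calling any regulator constant, and time the phosphatase from the local trace.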